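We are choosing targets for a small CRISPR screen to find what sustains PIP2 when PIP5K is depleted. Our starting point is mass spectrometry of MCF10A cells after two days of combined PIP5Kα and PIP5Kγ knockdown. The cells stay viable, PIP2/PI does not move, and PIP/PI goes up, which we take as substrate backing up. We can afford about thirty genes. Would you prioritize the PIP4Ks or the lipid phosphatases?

Hold the screen until you know that PI stayed constant. Your knockdown may lower PI, which could disguise falling PIP2 and make unchanged PIP look elevated, leaving no compensating gene to find.

Compare PI over its internal standard in equally seeded cultures, accounting for cell number. Trust the ratios only if the confidence interval excludes a consequential shift. Otherwise, normalize PIP2 to its standard and to counts or protein. Should scatter swamp the answer, record it as undetermined and titrate a pan-PIP5K inhibitor for about 30 minutes, verifying PI again. Choose genes once PIP2 is demonstrably maintained.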